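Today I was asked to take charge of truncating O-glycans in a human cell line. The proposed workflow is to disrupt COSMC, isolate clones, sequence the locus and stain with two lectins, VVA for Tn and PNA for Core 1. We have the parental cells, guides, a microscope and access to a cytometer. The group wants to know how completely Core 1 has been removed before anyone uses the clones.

My first question is whether they need little Core 1 or none. Even perfect editing may leave some, since COSMC2, a homolog once thought nonfunctional, appears to assist C1GALT1 at low efficiency. If they need none, I should target that synthase or both chaperones and verify the outcome.

Either way, I want a synthase knockout as my baseline. Otherwise I could mistake real product for cross-reactivity. No-lectin and sugar-blocked samples belong in the run, but neither makes that distinction, and VVA only tells me that Tn has accumulated.

I will unmask Core 1 with neuraminidase and read PNA on the cytometer, where dim cells are easier to measure. My readout will be (clone − baseline) / (parent − baseline), reported as relative lectin binding.

I also need the histograms. Occasional cells at parental brightness would send me back to recloning. A small shift throughout the population would prompt a COSMC2-specific knockout to see whether the shift vanishes. I cannot presume it will, since the evidence covers few lines and relies on lectins.

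Until those controls are done, I will claim no more than a strong reduction.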